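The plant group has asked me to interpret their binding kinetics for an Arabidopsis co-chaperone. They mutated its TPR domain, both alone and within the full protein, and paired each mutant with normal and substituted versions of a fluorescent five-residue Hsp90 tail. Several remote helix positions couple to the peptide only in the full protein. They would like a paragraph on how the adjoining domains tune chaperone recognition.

Those five residues are just the tip of a much longer tail, and they carry a dye. Remote couplings could vanish with more tail present, even if affinity holds and a second substitution agrees. I don't know whether TPR domains behave that way, so I'll ask for a native fifteen-residue version first. We'll rerun the interesting cycles and some uncoupled positions in both proteins, then compare full-protein minus TPR-only couplings between lengths, with errors. My paragraph will credit the adjoining domains where differences persist and tie the rest to the labeled pentapeptide.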